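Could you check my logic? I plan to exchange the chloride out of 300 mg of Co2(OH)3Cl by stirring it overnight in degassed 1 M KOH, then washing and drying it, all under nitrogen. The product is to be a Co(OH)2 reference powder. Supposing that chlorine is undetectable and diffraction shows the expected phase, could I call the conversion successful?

Most people would worry about oxidation, but your nitrogen atmosphere covers that. More interesting is your choice of a forceful reagent, since forcing a step can favour an unwanted product. Spinning blood too hard, for instance, slightly raises a plasma lipid reading, possibly by squeezing it from red cells.

For that to hurt here, the base would need some destructive alternative to your intended reaction. It has one in the benzobistriazolate framework Co2Cl2(bbta), where KOH can produce Co(OH)2, probably by separating cobalt from its linker. Results vary between laboratories, so that framework needs a purity check and is better given three day-long soaks in 1 M ammonia, at 1 mL per mg.

You have no linker to lose, and Co(OH)2 is your target. Making it with alkali under nitrogen is textbook chemistry. Use the KOH, and accept those two results as evidence of conversion.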